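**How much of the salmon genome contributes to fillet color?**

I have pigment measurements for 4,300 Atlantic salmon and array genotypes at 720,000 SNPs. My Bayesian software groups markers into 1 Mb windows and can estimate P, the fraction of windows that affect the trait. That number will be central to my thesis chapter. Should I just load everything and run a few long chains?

**Best answer:** Get P from about 50,000 evenly spaced markers first, then lock it for the full analysis.

You have well over a hundred SNPs per fish. A model with one shared effect variance can then switch on almost every window, likely because spare markers absorb noise. Several long chains may all agree on that wrong answer. Separate window variances won't rescue you, since shrinking a variance mimics excluding a window and P barely leaves its starting point.

For the thinned run, use a shared variance with prior mean Va/(H × P₀ × W × k). Those symbols are additive variance, mean heterozygosity, starting proportion, window count and expected SNPs per active window. Set k = 10, give P a uniform prior, and start chains at 0.04 and 0.4.

If they agree well below one, fix P at the posterior mean, restore all markers, and recalculate the prior with k = 2. Rerun at both credible limits.

This has only modest simulation support, so try recovering a known P from traits simulated on your fish's genotypes. If you can't, thin further or present several assumed values.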